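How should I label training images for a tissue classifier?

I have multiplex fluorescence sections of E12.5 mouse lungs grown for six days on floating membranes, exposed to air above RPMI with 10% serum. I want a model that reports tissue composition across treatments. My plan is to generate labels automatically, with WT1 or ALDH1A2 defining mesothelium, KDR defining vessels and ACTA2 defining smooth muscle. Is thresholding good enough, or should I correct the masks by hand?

Check that the stains identify those tissues before making either kind of mask. In roughly week-old explants like yours, WT1, ALDH1A2 and KDR can stray from their in vivo patterns even without treatment. Your model would learn those errors and report altered expression as missing tissue. Accepting either mesothelial marker does not help when both are unreliable.

Stain independent day-six controls together with uncultured E14.5 lung. If only the uncultured sections look right, culture is the likely reason. Build classes solely from markers that consistently label the right structures in your explants. I would try EMCN for vessels, ACTA2 or TAGLN for muscle, and POSTN for fibroblast matrix, since these generally hold their patterns. This rests on limited, qualitative evidence, so check each one.

Unless your controls support a mesothelial class, omit it and report it as not assessable. Do not paint in a rim, even along the air-facing edge, or label an unstained edge as damage. Finally, run held-out, blinded controls through the model and revise the labels if it flags them as abnormal.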